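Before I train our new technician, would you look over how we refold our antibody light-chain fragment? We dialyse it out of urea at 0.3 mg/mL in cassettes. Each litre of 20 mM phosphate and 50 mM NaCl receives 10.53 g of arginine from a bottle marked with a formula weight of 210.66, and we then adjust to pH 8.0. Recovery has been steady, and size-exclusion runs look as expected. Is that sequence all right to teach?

The formula weight of 210.66 identifies your reagent as arginine monohydrochloride. The free base, at 174.20, would send this buffer to roughly pH 10–10.5, and titrating it back could sacrifice some protection against aggregation. Your salt causes no alkaline jump, so that concern does not apply. Teach the sequence as it stands: weigh 10.53 g per litre for 50 mM, dissolve it with the other ingredients, and adjust to 8.0 at the dialysis temperature. Put the full reagent name on the sheet so that the same form is reordered.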